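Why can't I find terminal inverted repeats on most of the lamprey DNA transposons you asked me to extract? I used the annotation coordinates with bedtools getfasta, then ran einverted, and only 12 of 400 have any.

Most likely your sequences don't include the element ends. Annotation coordinates mark only the stretch matching a library consensus, so many entries are fragments, and the consensus itself may lack the termini. Compare your lengths with the consensus lengths, and check the repeat begin, end and left columns in the RepeatMasker .out file to see how many reach both ends.

I'd redo this by family. Take the 20 or so longest copies, join fragments sharing a RepeatMasker ID, add 1 to 2 kb each side with bedtools slop, and extract with getfasta -s. Align with MAFFT and find where similarity gives way to unrelated flanks, extending further if it doesn't. Build a consensus between those boundaries and BLAST it against itself with blastn -task blastn -word_size 7, looking for an opposite-strand hit joining the ends.

If your copies are already full length, suspect einverted's defaults. The threshold of 50 needs at least 17 perfectly matched bases, which misses many hAT and piggyBac repeats, and maxrepeat of 2000 misses pairs spanning longer elements. Try a threshold of 20 to 30 with maxrepeat above your sequence length, keeping only terminal hits.

Set aside Helitrons and Cryptons, which lack conventional terminal inverted repeats. Test on a low-divergence Tc1 family first, since old copies may have decayed beyond recognition.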